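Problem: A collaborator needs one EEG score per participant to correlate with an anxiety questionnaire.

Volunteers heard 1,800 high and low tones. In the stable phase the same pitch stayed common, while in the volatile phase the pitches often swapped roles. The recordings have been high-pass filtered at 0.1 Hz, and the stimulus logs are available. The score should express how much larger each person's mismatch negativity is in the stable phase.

Build the score from tones with at least two identical predecessors. In both phases, call a pitch change after such a run a deviant, and use each run's third tone as the standard. Subtract the volatile deviant-minus-standard difference from the stable one, including central electrodes near 200 ms.

The customary five predecessors leave only about 50–60 trials per tone type and phase. That gives a convincing mismatch waveform, but your score is a smaller effect with about twice the error. For single-trial noise σ and cell counts n, its standard error is σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), and drift surviving your filter raises σ. Noisy scores can hide the phase effect and weaken the anxiety correlation. With an 85% common tone, requiring two predecessors nearly doubles the deviants and removes almost 30% of the error.

Fix this choice before opening the questionnaires. Count surviving trials, and check the effect with run lengths matched across phases. Support for two comes from one paradigm in young men, so also report five-predecessor estimates and confidence intervals.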